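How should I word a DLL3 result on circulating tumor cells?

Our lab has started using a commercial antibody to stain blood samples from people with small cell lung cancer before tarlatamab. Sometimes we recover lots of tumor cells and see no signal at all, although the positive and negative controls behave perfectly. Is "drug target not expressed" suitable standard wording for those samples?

That wording claims more than you measured. Ask the supplier which part of DLL3 the antibody recognizes. Some bind the cytoplasmic tail, which splicing can alter without disturbing the extracellular site used by tarlatamab. A potential responder could then look entirely negative. Your controls establish that the reagent works, but cannot establish that a patient's DLL3 retains its epitope.

With a tail antibody, write: "DLL3 cytoplasmic epitope not detected. Tarlatamab binding is undetermined pending assessment of the extracellular domain."

Routinely save enough pretreatment material for two follow-ups. One is an extracellular stain, validated for your fixation and preferably done on unpermeabilized cells. The other is RT-PCR and sequencing across the tail-encoding region, with a stain-positive control. Finding both surface protein and altered splicing argues that the first stain missed the target. Finding neither domain and hardly any transcript argues for low expression in that sample.

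Support for this explanation is preliminary, and the follow-ups have no clinical validation. Low scores remain unfavorable overall, but nobody should be refused the drug on that stain alone.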